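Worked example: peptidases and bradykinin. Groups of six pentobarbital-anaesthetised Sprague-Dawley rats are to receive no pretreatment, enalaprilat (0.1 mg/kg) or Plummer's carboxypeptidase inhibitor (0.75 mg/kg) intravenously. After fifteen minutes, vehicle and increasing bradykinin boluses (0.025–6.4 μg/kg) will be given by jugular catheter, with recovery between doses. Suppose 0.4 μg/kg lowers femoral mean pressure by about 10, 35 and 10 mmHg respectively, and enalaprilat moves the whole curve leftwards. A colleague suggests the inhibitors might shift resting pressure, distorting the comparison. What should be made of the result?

Resting pressure matters because the size of a depressor response depends partly on where it starts. To manufacture this difference, enalaprilat would have to raise the baseline greatly, leaving much more room for a fall. An ACE inhibitor instead leaves pressure little changed or lowers it, which would tend to shrink the fall in mmHg. Even a baseline difference of 15%, as a rough allowance, would alter a proportional 10 mmHg response by only 1–2 mmHg, against the 25 mmHg difference seen. It would be similarly unable to conceal a substantial effect of Plummer's inhibitor.

The leftward shift also fits the mechanism. Intravenous bradykinin passes through the lungs, where endothelial ACE destroys most of it before it reaches the systemic arterioles. Blocking ACE lets more of each bolus through, whereas blocking a minor route changes little while ACE remains active.

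Enalaprilat therefore potentiates bradykinin, about 3.5-fold in response at 0.4 μg/kg, while the carboxypeptidase inhibitor has no evident effect at this dose. ACE is the main peptidase of the two limiting the depressor response in these rats.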